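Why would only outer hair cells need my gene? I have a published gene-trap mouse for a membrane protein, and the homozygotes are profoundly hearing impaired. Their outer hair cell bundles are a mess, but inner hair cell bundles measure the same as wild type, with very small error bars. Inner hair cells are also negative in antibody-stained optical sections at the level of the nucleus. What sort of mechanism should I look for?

First establish that inner hair cells really can do without it. A trap usually preserves the coding exons, and some transcripts may skip the cassette. Demanding cells then fail while tolerant ones manage on what remains. Neither severe hearing loss nor small error bars exclude this.

Get a floxed allele that disrupts the coding sequence early, and cross carrier males to Sox2-Cre females. Backcross the deletion to remove Cre and match your trap's background, then intercross heterozygotes. Confirm protein loss on a western blot with a validated antibody. Score both bundle types in age-matched null, trap and wild-type animals, keeping heterozygotes as separate groups. An inner hair cell defect in the null would mean that both types need the gene.

Your staining also needs another look, because a plane through the nucleus misses protein in the bundle. Image whole cells across development, ideally with a tagged allele.

Some traps are true nulls, so assay yours for correctly spliced transcript and full-length protein. For now, say "no inner hair cell defect was detected with this allele."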